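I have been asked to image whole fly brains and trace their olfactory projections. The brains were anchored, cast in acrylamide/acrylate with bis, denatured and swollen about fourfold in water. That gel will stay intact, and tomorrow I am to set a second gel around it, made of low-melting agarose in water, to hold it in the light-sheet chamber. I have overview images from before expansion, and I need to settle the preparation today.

The second gel is agarose, which sets by cooling, without radicals. A bis-acrylamide network keeps some unreacted vinyl groups, and another acrylamide gel polymerized inside it can bond to them. If I were casting one for further expansion, I would first consume those groups with ammonium persulfate and TEMED in monomer-free water. Agarose does not react with them, so that treatment would gain me nothing. I will mount the brains as usual, measure their enlargement against my overview images, and start tracing.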